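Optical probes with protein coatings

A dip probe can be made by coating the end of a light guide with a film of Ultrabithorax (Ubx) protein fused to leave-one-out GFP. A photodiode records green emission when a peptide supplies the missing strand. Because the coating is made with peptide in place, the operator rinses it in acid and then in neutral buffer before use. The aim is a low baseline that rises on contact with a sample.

Put 1.0–1.25 M NaCl in both the acid and the refolding rinse. Dilute buffers can give an excellent baseline but an unresponsive probe, apparently because negative residues around the vacated pocket adhere to positively charged Ubx and shut out peptide. Salt screens this attraction. Expect 0.5 M to be insufficient and 1.5 M to leave a background that hides the response. This range rests on limited work with fibers, so confirm it for a film by comparing treated probes with and without fresh peptide.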